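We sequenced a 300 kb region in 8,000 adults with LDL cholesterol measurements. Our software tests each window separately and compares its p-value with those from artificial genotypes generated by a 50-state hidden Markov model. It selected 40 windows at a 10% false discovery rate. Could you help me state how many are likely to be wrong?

Answering "about four" could understate the errors. Your artificial genotypes, called knockoffs, can miss the target when a hidden Markov generator is paired with marginal p-values, even for common variants. Probably, null windows borrow signal from correlated causal variants that their knockoffs track too weakly.

Rerun with sequential regression knockoffs:

1. Cluster tightly linked variants. Regress each dosage in turn on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values. Generate five sets jointly.
2. Score real and knockoff windows identically as −log10(p), adjusting for ancestry principal components.
3. Take each window's top score minus the median of the others as its margin. Among margins of at least t, count R real winners and K knockoff winners. Select real winners at the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.10.

Then validate generator and score together. Simulate hundreds of traits on your genotypes and average the fraction of selections lacking a causal variant, counting empty selections as zero. Multiply your count by 0.10 only if that average meets the target.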